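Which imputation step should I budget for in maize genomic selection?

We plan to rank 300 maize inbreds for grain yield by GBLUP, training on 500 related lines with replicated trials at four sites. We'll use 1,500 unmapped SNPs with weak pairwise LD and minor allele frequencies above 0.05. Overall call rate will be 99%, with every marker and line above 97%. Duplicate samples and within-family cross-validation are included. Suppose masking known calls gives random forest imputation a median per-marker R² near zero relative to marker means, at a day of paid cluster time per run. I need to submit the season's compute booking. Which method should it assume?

It depends on how much the missing calls can move your rankings. Across 800 lines and 1,500 SNPs, you will be filling about 12,000 of 1.2 million genotypes. A typical line lacks 15 calls and the worst fewer than 45. GBLUP uses relationships summed over all markers, and a mean-filled call contributes zero after centring, so it just shrinks that line's relationships very slightly.

Your material does differ from the textbook random-mating population. Inbreds are almost all 0 or 2, so a filled value of 0.7 is a genotype none of them has. That is harmless here, because the model only needs an expected dosage. Maize also falls into families and heterotic groups, and an overall mean pulls a line towards the panel centre. With under 3% missing in any line, that pull should be small beside the uncertainty in yield predictions, although near ties could swap.

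Could random forest be getting an unfair test? It predicts a marker from correlated markers, and yours have weak LD, so little gain is believable. A median can hide a minority of well-predicted SNPs, but improving a fraction of 1% of the data buys almost nothing. Haplotype methods would need a marker order you don't have, and would be competing for the same tiny gain.

Weak LD might also make you wonder whether 1,500 markers capture enough of the yield genetics. Related training lines let GBLUP draw on shared ancestry, and your within-family cross-validation will show whether it does more than separate family means. Any shortfall there would reflect marker coverage or training information, which filling these few gaps could not repair. Your duplicates already cover genotyping repeatability.

Book on the assumption of marker-mean imputation, which takes seconds on a laptop, and reserve no cluster days for random forest. Size the request around the GBLUP fits and the cross-validation you have planned. At these call rates, I am very confident you will select essentially the same lines.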